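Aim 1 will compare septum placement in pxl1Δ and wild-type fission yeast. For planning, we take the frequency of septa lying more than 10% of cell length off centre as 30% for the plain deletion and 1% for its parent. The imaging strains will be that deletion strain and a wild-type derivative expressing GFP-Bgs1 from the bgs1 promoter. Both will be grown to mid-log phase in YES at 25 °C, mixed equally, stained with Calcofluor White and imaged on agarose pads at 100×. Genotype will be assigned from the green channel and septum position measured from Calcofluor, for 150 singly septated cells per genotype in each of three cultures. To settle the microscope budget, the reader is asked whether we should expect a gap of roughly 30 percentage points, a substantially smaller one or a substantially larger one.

Your planning figures give a gap of 29 points, so I'd look for something in the imaging experiment that moves either frequency. The clearest change is that the wild type now carries GFP-Bgs1, whereas the 1% belongs to the untagged parent. Bgs1 builds the primary septum and helps keep the ring in place, so a partly impaired fusion could matter, especially in cells lacking Pxl1. But your deletion strain does not carry the tag, so that interaction cannot arise. In the wild type, Pxl1 is intact and the fusion is expressed from the bgs1 promoter, which gives little reason to expect a large defect. Even an assumed rise from 1% to 3% would leave 27 points.

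The tag also assigns genotype, so a dim wild-type cell could be called a mutant and dilute the 30%. However, Bgs1 concentrates at the division site in just the cells you are scoring. Conversely, Calcofluor signal in the green channel could make a mutant look tagged, but standard filters normally separate the two well. Septum position itself comes from the same stain in both strains, and mixing gives them the same pad and optics.

Could scoring only singly septated cells change things? It excludes multiseptated mutants, which might be the more severely affected, but a single septum is the natural basis for an off-centre measurement, and nothing indicates that your 30% was defined differently. Slower separation in the mutant would increase its share of septated cells, which your fixed count per genotype absorbs. Growth at 25 °C in YES introduces no evident stress.

With 450 cells per genotype, the binomial standard error of the gap is about 2 points. Variation between cultures will add to that, but should not obscure a difference this large.

I would budget for a gap of roughly 30 percentage points and keep the design as it stands. I am fairly confident of that, given your planning frequencies.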